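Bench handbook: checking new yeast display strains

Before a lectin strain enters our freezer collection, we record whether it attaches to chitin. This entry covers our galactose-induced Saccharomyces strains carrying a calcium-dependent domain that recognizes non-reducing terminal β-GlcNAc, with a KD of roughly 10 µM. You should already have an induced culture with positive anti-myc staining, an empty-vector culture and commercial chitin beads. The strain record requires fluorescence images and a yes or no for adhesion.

1. Rinse the beads and set half aside untreated. These reveal whether bead preparation determines the answer.
2. Partially digest the remainder with mixed endo- and exochitinases. This matters most: intact beads may expose too few chain ends for several lectins to grip together, giving a false "no." Internal cuts add ends.
3. Try 0.1–1 mg/mL enzyme at pH 6 and 25 °C for 15, 60 and 240 minutes. These conditions are unvalidated, so adopt the gentlest that distinguishes the strains without breaking beads.
4. Rinse thoroughly, since released sugars compete for the lectin.
5. Combine stained cells and beads 3:1 in medium containing 10 mM CaCl₂, because binding requires calcium. Pair each strain with each preparation to expose nonspecific sticking.
6. Remove loose cells by adding 1 mL medium to 200 µL mixture, inverting, and waiting two minutes. Invert, settle for ten seconds, and aspirate. Repeat once.
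7. Record attached/(attached + free) across about ten fields. Do not score cell clumping as attachment. Expect heavy coating only for displaying cells on digested beads.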